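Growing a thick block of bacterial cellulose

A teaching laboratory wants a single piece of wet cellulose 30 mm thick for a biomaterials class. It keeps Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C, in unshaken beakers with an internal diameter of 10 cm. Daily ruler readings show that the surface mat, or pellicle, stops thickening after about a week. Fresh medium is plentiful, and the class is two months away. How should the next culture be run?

The natural first move is to pipette a little medium onto the pellicle every day. This sustains growth, but even a 1 mm feed can submerge a floating pellicle as it gains weight. Another forms above it, and the harvest becomes a pile of unbonded sheets.

The first pellicle must therefore be anchored. Hang woven stainless steel mesh from the rim, rigid and level, and add inoculated medium until the meniscus meets it. Choose an aperture near 1 mm, because the cellulose has to grow into the openings. At about 0.2 mm it fails to attach, while at 2 mm it grips so tightly that more is lost at harvest. This guidance is only qualitative, so try neighbouring sizes if conditions differ.

Once a pellicle has formed within the mesh, feed from above daily, leaving the mesh in place. The volume in millilitres is 0.1 times the internal area in square centimetres, here about 8 mL. Expect slightly under 1 mm of growth daily, and allow roughly five to six weeks. Finally, peel, wash and cut the block vertically. Bonded layers are normal, but none should slide apart.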